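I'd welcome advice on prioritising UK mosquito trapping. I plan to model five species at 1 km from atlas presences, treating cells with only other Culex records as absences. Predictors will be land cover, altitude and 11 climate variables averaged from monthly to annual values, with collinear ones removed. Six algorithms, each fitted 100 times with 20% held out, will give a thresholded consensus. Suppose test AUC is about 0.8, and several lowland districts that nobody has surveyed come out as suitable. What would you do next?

These models learn which environments distinguish cells where a species was recorded from cells where collectors found only other Culex, and then look for similar places. A predictor can therefore be useful simply by tracking whatever really limits the mosquito.

That matters for your annual averages, which could conceal harsh winters or cool summers. They would mislead if places with similar means had very different seasons. In the UK's maritime climate, seasonal and annual temperatures largely follow the same gradients of latitude and altitude. The east has somewhat colder winters and warmer summers than the west, but resident mosquitoes overwinter in dormant or sheltered stages. Averaging might move marginal boundaries, but it is unlikely to overturn a lowland prediction.

I would go ahead and trap in those districts. An AUC near 0.8 is adequate for setting survey priorities. Rank them by agreement among algorithms and the number of species predicted, then sample repeatedly from about June to September, combining adult traps with larval dipping. Include a few low-scoring sites for comparison, and refit with the new records.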